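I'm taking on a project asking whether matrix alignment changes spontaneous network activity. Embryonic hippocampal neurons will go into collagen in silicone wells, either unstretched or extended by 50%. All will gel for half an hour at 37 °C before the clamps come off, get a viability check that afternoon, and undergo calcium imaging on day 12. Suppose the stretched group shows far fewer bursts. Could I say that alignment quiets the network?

The groups differ in more than orientation, because only one gets compacted as a solid with cells inside. A solid can't relieve an imposed strain by flowing, so some of the force probably reaches its inhabitants. A treatment meant to arrange the scaffold may thus also decide how many cells remain.

For these neurons, taking the clamps off a set gel at 50% leaves few alive by day 3. Why they die isn't established, but my afternoon check would miss it, as most still stain live at two hours. Fewer bursts could simply mean fewer neurons. With the fibrils buckled, I wouldn't even have the architecture I meant to test.

I couldn't make the claim from that design. I need to unclamp before the collagen sets, about five minutes after loading at room temperature, when the first fibrils are forming. That keeps the neurons alive at the same strain and aligns their neurites. The half hour at 37 °C comes next. I'll check fibril angles at several depths, and interpret bursting only if sister gels match unstretched controls in live/dead staining and metabolism on days 3 and 12.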